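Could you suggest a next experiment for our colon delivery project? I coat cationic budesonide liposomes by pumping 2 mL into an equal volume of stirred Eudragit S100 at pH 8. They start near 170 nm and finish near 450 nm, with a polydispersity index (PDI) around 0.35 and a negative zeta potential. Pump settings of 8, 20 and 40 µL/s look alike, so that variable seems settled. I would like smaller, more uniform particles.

Matching results can arise when every setting is slow enough to cause similar clumping. Early vesicles probably turn negative and capture the positive ones still arriving. Make replicate batches at 20 µL/s, at 250 µL/s (eight seconds) and by one quick injection, always into excess S100 stirred at 1000 rpm. Keep whichever reproducibly gives the lowest size and PDI, and dismiss rate only if even the injection brings no improvement. Should clumps remain, try both less and more S100, since a shortage causes aggregation but extra polymer does not always help.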